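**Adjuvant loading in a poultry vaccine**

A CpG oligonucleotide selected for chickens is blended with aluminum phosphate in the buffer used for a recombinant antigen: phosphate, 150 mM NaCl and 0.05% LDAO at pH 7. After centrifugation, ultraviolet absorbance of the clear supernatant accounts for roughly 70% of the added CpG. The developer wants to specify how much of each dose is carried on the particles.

Reporting 30% adsorption could credit the mineral with a loss caused by detergent. Negatively charged aluminum phosphate should bind little CpG, whereas 0.05% LDAO can apparently precipitate it, even in neutral saline that looks clear. A matched aluminum-free control loses CpG too, making it unreliable as the sole reference.

First sum the LDAO from all stocks. At each working pH, prepare aluminum-free CpG with zero, carryover and full-strength detergent. Incubate and centrifuge these like the vaccine, then read A260 against matched blanks. Recovery is each reading divided by the detergent-free reading. Trace any shortfall by omitting components individually.

Only when recovery is complete within replicate error should binding be calculated as 1 − sample/control. Compare the answer with the adjuvant's zeta potential without CpG.

If recovery is poor, reduce LDAO while keeping the antigen soluble, or first load CpG onto aluminum hydroxide in about 2 mM phosphate. Retest the finished vaccine during storage. Because evidence is sparse and inconsistent, and some true binding is possible, verify the effect in the buffer actually used.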